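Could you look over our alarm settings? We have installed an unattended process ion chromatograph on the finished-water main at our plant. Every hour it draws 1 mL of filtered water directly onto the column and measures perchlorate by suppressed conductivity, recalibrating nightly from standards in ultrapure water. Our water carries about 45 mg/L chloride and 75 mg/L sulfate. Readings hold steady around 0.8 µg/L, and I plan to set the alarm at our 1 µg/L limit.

You may already be over that limit. As on a bench instrument, a millilitre of tap water loads enough anions to distort perchlorate's peak, so steady readings can run 30–50% low. The effect varies between laboratories, so check yours.

Feed the analyser similar perchlorate-free water spiked at 1 µg/L, and divide its response by an equal ultrapure standard's. Try smaller injections, seeking 85–115% recovery with sufficient sensitivity. Until then, divide readings by your measured recovery, treat values above 1 µg/L as probable exceedances, and confirm grab samples by mass spectrometry.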